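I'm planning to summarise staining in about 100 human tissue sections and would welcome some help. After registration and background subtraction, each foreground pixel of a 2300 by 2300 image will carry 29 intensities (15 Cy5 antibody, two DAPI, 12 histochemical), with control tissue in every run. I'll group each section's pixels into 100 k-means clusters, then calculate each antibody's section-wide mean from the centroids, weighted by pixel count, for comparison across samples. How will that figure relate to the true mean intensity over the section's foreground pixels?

In standard k-means, each centroid is the arithmetic mean of the pixels assigned to it, in every channel. Multiplying a centroid's value for one antibody by its pixel count therefore recovers that cluster's summed intensity. Adding those products over all 100 clusters gives the total foreground intensity, and dividing by the total pixel count gives the mean.

Reducing up to about 5.3 million pixel profiles to 100 centroids might seem to throw away too much. It does discard the variation within each cluster, which would matter if you wanted the variance, the percentage of positive pixels or a rare staining pattern. However, the deviations from a cluster's mean sum to zero, so what you discard contributes nothing to the section's mean. This holds however well or badly the clusters describe the tissue, and it would hold with ten clusters or a thousand. It also doesn't matter that different sections produce different clusters.

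The calculation only needs every foreground pixel to be assigned and the centroids to be the final cluster means in your background-subtracted intensity units. If you transform the intensities for clustering, take each cluster's mean from the original values.

Your weighted figure will equal the true mean foreground intensity for each antibody, apart from numerical rounding, so you can compare it across samples exactly as you would the directly calculated mean.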